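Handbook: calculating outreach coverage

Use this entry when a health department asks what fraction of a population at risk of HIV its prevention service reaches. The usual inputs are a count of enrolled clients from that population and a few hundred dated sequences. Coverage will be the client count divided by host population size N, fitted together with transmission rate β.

1. Don't accept a denominator on convergence alone. In idealized simulations, converged birth-death SIR fits in default BEAST2 v2.1.3 overstate N roughly fivefold, which would understate coverage, and typically understate β tenfold.
2. Test your installation on simulated alignments with known values, because laboratories' findings differ.
3. Fit N and β by approximate Bayesian computation with a tree-shape kernel, favoring parameters whose simulated trees resemble your dated tree. This recovers both better in simulations.
4. Keep BEAST2's removal and sampling rates, which it estimates comparatively well.
5. Divide clients by the kernel-based N and its interval limits, and report that coverage range.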